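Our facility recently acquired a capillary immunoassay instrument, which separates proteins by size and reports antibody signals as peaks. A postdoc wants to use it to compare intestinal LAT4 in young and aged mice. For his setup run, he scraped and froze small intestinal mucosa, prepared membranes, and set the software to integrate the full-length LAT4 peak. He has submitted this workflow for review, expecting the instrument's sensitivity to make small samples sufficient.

The harvest needs changing before the aged animals are used. A capillary depends on intact protein just as a blot does, and LAT4 may already be extensively cleaved in scraped mucosa. The likely reason is that scraping breaks cells open among digestive proteases. Greater sensitivity cannot reverse this, and uneven breakdown could pass for an effect of age.

He should clean the tissue first and postpone lysis until he has whole villi. That means opening the intestine, wiping it lightly, and giving short pieces three vigorous washes in calcium- and magnesium-free PBS. The pieces then turn slowly for 30 minutes in PBS containing 2 mM EDTA. Inverting them in fresh PBS, first gently and then forcefully, frees villi that he can pellet, rinse and sonicate for membranes. Everything stays at 0–4°C, with protease and phosphatase inhibitors added at collection and lysis.

This advice comes from limited experience with conventional blots. He should therefore test both harvests on spare tissue, checking the full-length peak and any smaller species, preferably with a knockout control.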